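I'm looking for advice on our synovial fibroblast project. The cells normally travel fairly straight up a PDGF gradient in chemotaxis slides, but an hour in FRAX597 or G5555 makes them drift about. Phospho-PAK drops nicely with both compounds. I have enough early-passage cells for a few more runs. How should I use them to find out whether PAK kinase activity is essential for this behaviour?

Spend them on a PI3K co-inhibition test. Both compounds leave inactive PAK that may pile up as a scaffold and push PI3K too hard, so both could spoil migration even if catalysis were dispensable.

Not every lab sees this, so first compare drug and vehicle under your assay conditions. Blot phospho-AKT against total AKT, measure spreading, and look for cortactin rings in 100 or more cells per replicate. Carry on even if phospho-AKT drops.

Then pretreat for an hour with vehicle, G5555, 10 µM LY294002 or the pair, and film each with and without a gradient. Score persistence as net displacement over path length in equal time windows. Your readout is how much the gradient increases it.

That increase must survive LY294002 alone for the test to be informative. Check too that the pair keeps phospho-PAK low and suppresses any excess signalling.

If G5555 stops mattering in LY294002, the response can work without PAK catalysis under those conditions. If it still impairs the response, a direct requirement is more likely, though unproven. Treat speed and alignment as separate questions.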